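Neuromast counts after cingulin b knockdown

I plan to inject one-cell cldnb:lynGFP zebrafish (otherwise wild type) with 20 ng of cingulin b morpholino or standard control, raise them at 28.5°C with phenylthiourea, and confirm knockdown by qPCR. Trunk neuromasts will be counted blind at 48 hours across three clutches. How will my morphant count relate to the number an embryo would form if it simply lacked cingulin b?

The obvious reading is that the morpholino removes cingulin b, the control accounts for injection, and the morphant count therefore approximates that of an embryo lacking the gene. Blind scoring across three clutches should make any difference from controls reliable.

The difficulty is what causes that difference. Twenty nanograms is a high dose, well above the few nanograms usually preferred. At that level, morpholinos often cause sequence-dependent off-target effects, including p53 activation, cell death and developmental delay. The standard control has a different sequence and can look healthy while yours is toxic. Your readout is especially vulnerable because the lateral line primordium only finishes its journey to the tail at around 48 hours. A delay of several hours, or cell death in the primordium, could reduce the count without any requirement for cingulin b.

The qPCR cannot separate these explanations. It can confirm disrupted splicing if you use a splice blocker, but says nothing about other targets, and a translation blocker need not lower the transcript at all. Incomplete knockdown or maternal protein could also hide a real requirement, although toxicity is the larger concern at this dose.

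To find out, count neuromasts in a cingulin b mutant and its siblings, ideally using a promoter or whole-gene deletion to avoid compensation triggered by mutant mRNA decay. Use maternal-zygotic mutants if the product is maternally supplied. Injecting the morpholino into those mutants is a direct test, since any further loss must be off-target. Meanwhile, titrate the dose down, match embryos by developmental stage, and try p53 co-knockdown and rescue with morpholino-resistant mRNA.

As designed, the morphant count cannot stand in for the null count. It will probably be lower, overstating the gene's role, and could be reduced even if embryos lacking cingulin b form a normal set.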